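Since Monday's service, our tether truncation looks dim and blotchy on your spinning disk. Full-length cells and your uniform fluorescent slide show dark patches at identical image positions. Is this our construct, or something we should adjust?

This points to the microscope, so don't change your construct. Dark patches at the same image positions in both cell samples and a uniform slide must come from the light path, and the timing suggests that something was disturbed during Monday's service.

The likeliest cause is dust or residue near an image plane, such as on the camera window or in the scan head, particularly if the patches have distinct edges. Broad shading with overall dimness would suggest misaligned illumination or a partly seated filter or dichroic. Both are for us or the engineer to fix, so please don't open or realign anything. A dirty objective or a bubble in the oil is less likely to give fixed patches, but can dim the image and is easy to eliminate.

Clean the objective with lens tissue, apply fresh oil and check that your usual laser power, exposure and filter settings survived the service. Also switch off any saved flat-field correction, since an outdated reference can create patches by itself. Then image the uniform slide, moving the stage to confirm that the patches stay put, and repeat with a second objective and another channel. A pattern confined to one objective implicates that lens, while one confined to a channel implicates its filter or laser path. If it's present throughout, take a transmitted-light image of an empty field. Patches there too point to the camera or shared detection optics, whereas a clean image points to the laser illumination.

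Send us those images, plus one from before Monday if you have it, so that we can check the laser power at the objective and call the engineer back if needed. Meanwhile, use another confocal or a clean region of the field. A fresh flat-field reference can correct mild shading, but I wouldn't use this week's images for intensity comparisons.

Once the slide looks even, image the truncation and full-length cells together at identical settings to see whether any real difference remains.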